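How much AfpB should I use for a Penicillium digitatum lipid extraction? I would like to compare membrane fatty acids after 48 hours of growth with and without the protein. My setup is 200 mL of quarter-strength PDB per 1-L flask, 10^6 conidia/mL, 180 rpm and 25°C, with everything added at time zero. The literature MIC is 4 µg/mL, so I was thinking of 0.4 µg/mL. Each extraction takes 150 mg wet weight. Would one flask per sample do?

At 0.4 µg/mL you may have nothing on the filter. That MIC comes from microplates, and in your flask setup AfpB stops measurable growth at 0.25 µg/mL in at least one strain. Reportedly, even about a sixtieth of the MIC does so.

The working concentration for continuous exposure in that system is 0.03 µg/mL. It still costs about 95% of the biomass, so budget on 50 mg wet weight per flask. Your extraction would take three pooled flasks, and a fourth would give you some margin. Your strain may differ, so weigh a trial harvest against an untreated flask before filling the shaker.

These cultures will be severely stunted, and you will not be able to tell which fatty acid changes come directly from AfpB. Giving two-day-old mycelium 1 µg/mL for 1 or 3 hours provides much more material, but it measures a short-term response.

For membranes formed during exposure, I would start with 6 µg of AfpB per flask and four flasks per treated sample.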